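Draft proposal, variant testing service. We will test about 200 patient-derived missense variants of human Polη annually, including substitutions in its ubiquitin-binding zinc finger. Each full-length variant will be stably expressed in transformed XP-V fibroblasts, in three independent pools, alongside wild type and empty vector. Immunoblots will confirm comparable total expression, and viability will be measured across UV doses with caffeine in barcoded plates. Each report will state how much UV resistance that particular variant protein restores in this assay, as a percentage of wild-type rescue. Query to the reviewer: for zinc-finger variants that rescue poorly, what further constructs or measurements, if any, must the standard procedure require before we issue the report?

The requirement depends on what your report claims, which is the amount of UV resistance a particular protein restores in this assay. A zinc-finger substitution could rescue poorly because it weakens ubiquitin binding, unfolds the domain, or disturbs nuclear localisation or recruitment to stalled forks. Separating those would take binding measurements, imaging or comparison constructs. Yet each is a real way for that variant to fail, and none would make the reported percentage wrong. They would matter if you attributed the defect to lost ubiquitin binding, which you do not.

The threats to the number itself are more ordinary. Low expression could make a competent protein look defective, but your immunoblots address that. Comparable total protein does not guarantee comparable nuclear protein, although a shortfall caused by the substitution is part of the phenotype being measured. Integration effects or an unusual clone could mislead, but three independent pools average over integration sites and reveal variation between preparations. Caffeine and the transformed background influence UV sensitivity, but wild type and empty vector share both and define the scale, while the dose series avoids relying on one uninformative exposure.

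Expression above the endogenous level might conceal a mild defect. That limits extrapolation to patients, but it hardly explains poor rescue relative to similarly expressed wild type, and your wording already confines the result to the assay. Nor would a domain deletion or a designed binding mutant verify the figure, since each is a different protein with its own rescue value.

Require no further constructs or measurements. Issue reports for poorly rescuing zinc-finger variants under the same procedure as all the others, as a percentage of wild-type rescue in this assay. I am confident that the existing controls support that statement.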